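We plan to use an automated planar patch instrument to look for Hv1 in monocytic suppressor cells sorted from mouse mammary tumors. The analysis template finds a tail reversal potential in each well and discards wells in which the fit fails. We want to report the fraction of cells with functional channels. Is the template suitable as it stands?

I would change the discard rule, because it could remove cells with small but real currents and distort your fraction. In monocytic suppressor cells freshly sorted from mouse Lewis lung carcinoma, Hv1 currents are often under 100 pA and seem too small for reliable tails. How far that extends to mammary tumors or your instrument is unsettled, so treat the following as a starting point and begin with a check.

1. Load solutions free of sodium and potassium, with 75 mM NMDG and 180 mM MES or HEPES, at pH 6.2 inside and 7.4 outside. Confirm that your chips seal in them.
2. In a few wells, compare short and 500 ms prepulses with and without ClGBI. If tails are clear, sensitive to the blocker and reverse according to external pH, retain reversal testing. Do not insist on 59 mV per unit.
3. If tails are unreliable, program two-second ramps from −60 to +150 mV, spaced 10–15 seconds apart.
4. Export raw traces. For each sweep in each well, fit a line over −60 to −30 mV and subtract it from the entire ramp. Take the current near +145 mV as a mean of two or three sweeps.
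5. Exchange the external solution to pH 6.4, 6.2 and 5.7, and back to 7.4. Look for a drop followed by recovery.
6. Include step families for threshold. The Lewis lung benchmark is about −15 mV at pH 7.4, moving positive by roughly 40 mV per unit of acidification.
7. Make 200 µM ClGBI the final addition, as it can wash out slowly. It removes about three quarters of the current in Lewis lung cells, but inhibition alone does not identify the channel.

Filter wells on seal quality and stability. Count those with both pH-dependent gating and block as positive, and describe selectivity as untested wherever reversal could not be measured.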